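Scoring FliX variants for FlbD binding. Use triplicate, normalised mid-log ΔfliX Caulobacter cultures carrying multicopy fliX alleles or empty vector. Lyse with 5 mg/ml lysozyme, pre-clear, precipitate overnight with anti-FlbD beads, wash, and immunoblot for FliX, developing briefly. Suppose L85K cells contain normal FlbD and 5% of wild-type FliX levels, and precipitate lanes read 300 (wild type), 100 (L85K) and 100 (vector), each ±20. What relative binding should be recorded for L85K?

The vector lane contains no FliX, so its reading of 100 is background. Subtracting it leaves 200 for wild type and zero for L85K, which at first looks like complete loss of binding.

However, L85K cells supply only 5% as much FliX. If recovery scales roughly with input, a variant that binds perfectly well would give about 10 units above background, for a lane reading near 110. With an uncertainty of ±20, that cannot be distinguished from the observed 100. Recovery could be higher if multicopy wild-type FliX greatly exceeds the available FlbD, but nothing here establishes that. Normal binding and no binding therefore both fit these numbers.

To separate them, repeat with comparable FliX inputs, for example by diluting wild-type extract twentyfold into ΔfliX extract and checking that FlbD remains matched. Use more material and a longer exposure until that control is clearly above the vector lane.

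Record L85K relative binding as not determinable, because there is too little FliX to score it under these conditions.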